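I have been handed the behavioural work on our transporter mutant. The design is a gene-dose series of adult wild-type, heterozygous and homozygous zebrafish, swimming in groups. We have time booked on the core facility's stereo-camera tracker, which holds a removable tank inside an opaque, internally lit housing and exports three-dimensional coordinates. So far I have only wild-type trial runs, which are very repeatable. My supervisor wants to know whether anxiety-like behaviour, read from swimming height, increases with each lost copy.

I should run all three genotypes with the tank out in the room as well as inside the housing. However precise the tracker is, its housing is a shelter. If these mutants overreact to exposure, they could hug the floor in the open and still give me a flat dose series inside. Other mutants show surface-dwelling only when enclosed, so I need the housing too. My repeatable trial runs settle nothing here, because wild types may keep the same depth in either place.

My plan is as follows.

1. For exposed sessions, I will put the transparent tank, uncovered, on a central table with a wide view. Ceiling light of about 400 lux and a light panel 40 cm behind it are a workable start. Lining the housing with white would not be a safe substitute.
2. For enclosed sessions, I will use black panels around and above the same tank, with steady overhead light. Water depth stays fixed, and I will match brightness as closely as I can.
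3. Each fresh shoal of ten gets five minutes to acclimatise and ten minutes of side-view filming. Pilot variance will set the number of shoals.
4. I will reduce the heights to average top-, middle- and bottom-third proportions per shoal.
5. With shoals as replicates, I will estimate D = mutant mean − wild-type mean in each setting, separately for heterozygotes and homozygotes, and test D(exposed) − D(enclosed).

I will call a genotype unaffected only if its intervals exclude a meaningful effect in both arrangements, which I will name. A hit needs an independent allele, an endurance test and a single-fish novel tank test. Surface-dwelling would not establish low anxiety.

The evidence for masking is narrow, and shelter has not been separated from lighting or background. Watching our home tanks in covered and exposed positions will give me a cheap cross-check.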